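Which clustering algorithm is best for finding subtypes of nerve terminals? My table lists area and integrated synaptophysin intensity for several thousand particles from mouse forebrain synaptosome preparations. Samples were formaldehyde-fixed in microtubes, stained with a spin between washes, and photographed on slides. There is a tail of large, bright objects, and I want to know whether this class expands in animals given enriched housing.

Before choosing an algorithm, establish that each row represents one terminal. Two joined terminals look large and bright, and your preparation encourages joining twice over. Formaldehyde itself clumps free synaptosomes, and repeated pelleting aggregates them even without fixative. Chilling, shortening or quenching the fixation won't cure this. Trimming the tail would keep small doublets while discarding real large terminals.

Repeat the preparation with minimal spins and delays. In Tris-free PBS, fix with 2.5 mM ethylene glycol bis(succinimidyl succinate), sold as EGS, for 10 minutes, using a fresh stock in anhydrous DMSO. Follow with 50 mM neutral glycine for 30 minutes at 4°C. Plate thinly on aminosilane-coated glass for one hour. Electrostatic attraction holds the particles through staining, so the wash spins disappear.

The case for EGS rests on qualitative observations of cortical material, so check your size distribution against unfixed particles at matching density. Also combine two separately dyed portions before processing and count mixed-color objects in both housing groups. If they concentrate in the bright tail, suspect aggregates before calling it a subtype.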